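Dear colleague,

A pharmacologist would naturally assume that an enzyme which enters cultured cells within hours will reach neurons by the next day. Yet after β-galactosidase is injected into mouse brain ventricles, hippocampal neurons take about two days to stain, possibly because transport is slow. Judged on a faster system's schedule, late delivery passes for failure. That brings me to your plan.

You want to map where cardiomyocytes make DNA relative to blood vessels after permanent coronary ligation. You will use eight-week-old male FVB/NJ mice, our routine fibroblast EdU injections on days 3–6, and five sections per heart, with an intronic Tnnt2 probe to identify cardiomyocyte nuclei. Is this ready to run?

You too are timing one cell type by another, and anything slower than the reference will look inactive. Your fibroblasts correspond to the cultured cells and your cardiomyocytes to the neurons, so your map would be misleadingly empty.

In these mice, for unknown reasons and on limited evidence, cardiomyocyte DNA synthesis peaks around days 12–15. First-week labeling catches a tenth as much or less. Unlike the pharmacologist, you cannot simply collect later, because EdU marks only cells replicating shortly after each dose. Inject 200 µg intraperitoneally daily on days 12–15 and harvest on day 17. Count thousands of nuclei, since even then only about 0.5% of cardiomyocyte nuclei will be labeled in the border zone and 2% in the infarct.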